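How long must you wait before nothing means no? Veterinary laboratories sort Campylobacter fetus isolates by whether they release hydrogen sulfide, which darkens a test strip. Slow producers leave it white at the standard three-day check and receive the wrong label, though most reveal themselves by day five.

Physiologists face the question when they inject frog egg cells with RNA for the ion channel polycystin-2. After the few days that suffice for many channels, there is no detectable current. After a week there is, possibly because the protein is slow to gather at the surface. The biology differs, but each verdict falls due on a date fixed by faster performers.

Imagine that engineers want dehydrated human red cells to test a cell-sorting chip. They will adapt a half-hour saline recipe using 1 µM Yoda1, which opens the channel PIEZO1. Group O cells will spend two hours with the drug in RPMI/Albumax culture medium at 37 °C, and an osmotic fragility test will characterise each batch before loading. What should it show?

The saline recipe is the fast performer, and the two-hour batch is the strip read on day three. Expect it to look like untreated cells. The engineers might throw away good drug, or fault their chip for failing to separate cells of much the same water content.

In saline with 2 mM calcium, this dose works within 30 minutes. In RPMI/Albumax, probably because there is less calcium, fragility curves overlap controls for around 3 hours and first part at about 6. The team should test drug and vehicle batches at 0.5, 3, 6 and 24 hours, keep the saline recipe as a positive control, and load cells only once their curve has moved toward lower tonicity.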